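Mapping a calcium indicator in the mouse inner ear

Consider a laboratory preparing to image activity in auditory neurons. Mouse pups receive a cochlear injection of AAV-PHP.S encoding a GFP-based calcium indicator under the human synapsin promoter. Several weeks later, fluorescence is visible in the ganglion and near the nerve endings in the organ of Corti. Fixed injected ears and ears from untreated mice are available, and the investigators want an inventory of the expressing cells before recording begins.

Assigning all this fluorescence to neurons could turn a hair cell signal into an apparent signal from nerve endings. In gerbils injected as neonates, the same capsid and promoter can drive expression in most inner hair cells. Support for this is narrow, so mice must be checked directly.

The decisive choice is the plane of section. Conventional thin sections along the modiolus contain very few inner hair cells. Slabs about 220 µm thick, cut at right angles to that axis, display them in rows with their innervating neurons.

Prepare such slabs from decalcified ears on a vibratome and retain one per turn. Detect the indicator with anti-GFP, inner hair cells with anti-calretinin, and neurons with anti-parvalbumin. After clearing, take confocal stacks and measure signal within hair cell bodies, avoiding adjacent terminals. The threshold for positivity is the mean of non-neural background plus two standard deviations. For each cell type, divide positive density by total density to obtain transduction, and by untreated density to obtain a yield that accounts for cell death.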